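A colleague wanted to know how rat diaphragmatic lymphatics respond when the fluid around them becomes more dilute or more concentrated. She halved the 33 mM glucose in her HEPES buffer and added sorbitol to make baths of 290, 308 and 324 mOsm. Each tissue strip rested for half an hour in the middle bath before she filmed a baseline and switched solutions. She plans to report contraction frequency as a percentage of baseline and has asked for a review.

Varying sorbitol and normalizing to baseline confounds osmolarity with sorbitol dose. Even at constant osmolarity, replacing half the glucose with sorbitol slows these vessels by about a fifth, and replacing all of it roughly halves frequency.

She should first compare her glucose level with about 5 mM, since high glucose can also suppress contractions. She should then equilibrate in non-suppressive, glucose-only buffer and repeat using mannitol with 16.5 mM glucose, validated against glucose-only vessels at equal osmolarity. Mannitol is reliable for only about 20 minutes altogether, so her half-hour rest must come before it.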